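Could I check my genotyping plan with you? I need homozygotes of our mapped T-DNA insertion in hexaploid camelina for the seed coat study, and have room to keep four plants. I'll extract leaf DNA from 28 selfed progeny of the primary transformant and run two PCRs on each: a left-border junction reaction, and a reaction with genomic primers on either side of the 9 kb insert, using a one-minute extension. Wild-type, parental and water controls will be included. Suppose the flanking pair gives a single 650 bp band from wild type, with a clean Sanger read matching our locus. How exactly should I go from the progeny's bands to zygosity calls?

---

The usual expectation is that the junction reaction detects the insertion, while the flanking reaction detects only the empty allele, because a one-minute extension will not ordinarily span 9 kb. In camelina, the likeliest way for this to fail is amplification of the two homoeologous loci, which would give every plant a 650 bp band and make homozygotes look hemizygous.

The clean sequence seems to exclude that, but only on the assumption that the primers make the same product whether or not their target is available. Wild-type DNA contains a perfect match, which could outcompete slightly mismatched homoeologues and dominate the read. So does the hemizygous parent. In a homozygote, both target copies are interrupted by 9 kb, and a homoeologue has the reaction to itself. It could then build up into a convincing band of the same size. None of the planned controls represents that situation, so the very plants being sought could be discarded as hemizygotes.

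With the controls behaving, plants lacking the junction band but giving the flanking band are noncarriers, and those with only a strong junction band are homozygous. Plants with both remain provisional. About a third of carriers should be homozygous, so finding none among roughly 21 would hardly be chance.

Align the three subgenome copies to find diagnostic bases, then sequence the 650 bp product from the two-band plants themselves before discarding any. Target sequence supports hemizygosity, whereas homoeologue sequence alone marks a probable homozygote. If that appears, redesign the primers with their 3' ends on distinguishing bases, and keep four plants that lose the band while their hemizygous siblings retain it.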